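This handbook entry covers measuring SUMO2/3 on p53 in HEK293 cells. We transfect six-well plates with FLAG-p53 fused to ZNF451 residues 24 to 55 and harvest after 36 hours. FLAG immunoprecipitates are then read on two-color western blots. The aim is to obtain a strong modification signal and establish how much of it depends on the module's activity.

The fused module needs two SUMO molecules to work, one to transfer and one bound behind the E2. That may make it especially sensitive to SUMO supply.

1. Grow and harvest without proteasome inhibitors. Although MG132 looks protective, it can decrease modification, probably by stranding SUMO2/3 on other proteins.
2. Use a control with both SUMO-interacting motifs mutated. Single mutants can still modify and repress p53 in cells.
3. Expose a duplicate well to 5 µM ML792 for four hours, because authentic conjugates should disappear.
4. Lyse cold with 20 mM N-ethylmaleimide to stop SUMO proteases, then immunoprecipitate and blot.
5. Divide SUMO2/3 intensity by FLAG intensity to correct for recovery. Normalize to the same ratio for noncleavable p53-SUMO2 to estimate the modified fraction, remembering that chains inflate it.
6. Verify the first step in your own cells, since other groups' findings vary. Compare the ratio, total fusion and free SUMO2/3 with and without MG132, and use the inhibitor only if the signal reproducibly rises.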